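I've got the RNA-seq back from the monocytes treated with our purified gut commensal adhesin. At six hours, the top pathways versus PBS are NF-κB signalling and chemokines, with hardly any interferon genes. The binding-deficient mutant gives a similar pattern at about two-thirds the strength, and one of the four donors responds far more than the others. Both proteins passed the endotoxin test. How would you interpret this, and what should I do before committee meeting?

My best bet is that much of this is a TLR2 response to co-purified bacterial lipoproteins, assuming you expressed the proteins in E. coli. Endotoxin tests miss these, and strong NF-κB with little interferon fits TLR2 better than LPS, which usually induces interferon genes by six hours. The mutant suggests that most of the response is independent of binding. The remaining third could be real, but could equally reflect differences between preps.

The other candidates are residual binding or intrinsic activity in the mutant, and low or masked endotoxin. Check that your endotoxin test included spike recovery.

Before committee, titrate both proteins on TLR2 and TLR4 reporters, with parental cells as controls. Choose CD14-rich reporters, since others may detect synthetic lipopeptides well yet respond weakly to contaminants. Alternatively, use monocytes with TLR2 blocking antibody, its isotype control or about 1 µM TAK-242, and measure TNF or IL-8 at six hours. Include Pam3CSK4 at 100 ng/mL, ultrapure LPS at 10 ng/mL and, ideally, an irrelevant protein purified identically. Activity surviving proteinase K digestion, confirmed on a gel, strongly suggests contamination.

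If it is lipoprotein, add a Triton X-114 wash and size exclusion, remove the detergent, and compare two independent preps of each protein. If you used an LPS-free strain such as ClearColi, polymyxin B resin may also help, even without TLR4 activity. Retest on monocytes at matched protein concentration. Mammalian expression is the fallback. Hold off on more sequencing until then.

Meanwhile, reanalyse with donor in the design, contrast wild type directly with mutant, and repeat without the strong responder as a sensitivity check. Keep that donor unless quality or monocyte purity is poor, since such variation is common. Plot the two proteins' fold changes against each other: a single line suggests the same stimulus at different strengths, while genes off it are your candidates for binding effects.

Show the committee that plot and the individual donors, and say that both preparations activate monocytes, with adhesin specificity still being tested.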